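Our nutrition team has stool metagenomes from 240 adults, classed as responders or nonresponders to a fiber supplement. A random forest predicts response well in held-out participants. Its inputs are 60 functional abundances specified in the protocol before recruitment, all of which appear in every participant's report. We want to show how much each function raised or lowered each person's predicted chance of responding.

Correlated abundances make rankings fluctuate, which matters when cutoffs are intersected across splits. There, Gini averaged over 20 forests may preserve more features than SHAP, although evidence is mixed and needs checking on shared splits. Here the protocol fixes all 60 inputs, so neither intersection nor pruning can lose any.

Each person's abundances generate one prediction, which we need to divide into contributions. SHAP provides exactly that: prediction = baseline + sum of contributions. Compute TreeSHAP as usual, verify the sum, and report all 60 values as descriptions of the model, without implying causation.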